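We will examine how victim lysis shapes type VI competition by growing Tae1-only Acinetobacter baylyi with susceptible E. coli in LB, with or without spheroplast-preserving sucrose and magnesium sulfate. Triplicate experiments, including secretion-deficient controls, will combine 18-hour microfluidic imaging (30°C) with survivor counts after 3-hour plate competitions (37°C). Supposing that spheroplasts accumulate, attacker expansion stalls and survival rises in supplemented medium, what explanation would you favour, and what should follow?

I would favour a barrier of unlysed victims. Tae1 passes by contact into the prey periplasm and cuts the wall. In LB the victim bursts, letting the attacker advance. With osmotic support it remains as a spheroplast, absorbing further shots and sheltering the rods behind it.

The supplements could instead weaken secretion or toxin activity, but accumulating spheroplasts, if absent with secretion-deficient attackers, show that active Tae1 still arrives. A modest reduction would slow killing throughout, whereas a barrier predicts stalling as victims pile up.

Could those spheroplasts end up counted as survivors? After harvesting, dilution and plating in ordinary LB, most should burst or fail to divide, so the extra colonies should mainly represent sheltered rods. Your secretion-deficient controls account for medium effects on growth and recovery.

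Your results would therefore support the idea that lysis sustains attack by clearing access to fresh prey. Next, check that intact rods persist behind the spheroplast layer while sheath-labelled attackers keep firing, then wash out the supplements in the chip. The spheroplasts should burst, and killing and expansion should resume. Compare media within each assay, since temperature and duration differ between them.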